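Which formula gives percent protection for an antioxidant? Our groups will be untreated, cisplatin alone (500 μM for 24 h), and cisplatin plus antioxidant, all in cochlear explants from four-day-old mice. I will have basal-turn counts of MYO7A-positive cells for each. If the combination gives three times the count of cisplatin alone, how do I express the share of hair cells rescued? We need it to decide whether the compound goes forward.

Base the calculation on phalloidin and intact nuclei, counting hair cells regardless of MYO7A. In neonatal mouse explants, your exposure leaves MYO7A barely detectable while nearly all hair cells remain, so tripling the positive count does not demonstrate rescue from death.

With structural counts, percent protection is 100 × (combination − cisplatin) / (untreated − cisplatin). Expect that denominator to be near zero at 500 μM, because there is almost no loss to prevent. Test the antioxidant at about 250 μM cisplatin, where hair cells really die, and base your decision on structural counts there.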